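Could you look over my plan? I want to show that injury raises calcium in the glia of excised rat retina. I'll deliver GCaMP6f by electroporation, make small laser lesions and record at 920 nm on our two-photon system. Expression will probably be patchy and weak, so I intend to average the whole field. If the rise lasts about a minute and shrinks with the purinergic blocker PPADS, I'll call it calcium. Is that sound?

Timing and a blocker are what most people would reach for, but they cannot establish that GCaMP produced the light. Excised mouse cochlea can brighten without indicator for about a minute after damage, and PPADS reduces its intrinsic activity, though that isn't established for the immediate response. For retina this is a possibility to test, especially with weak signals averaged over a field.

Before the drug series, take retinas from about three age-matched rats, handled alike but given no indicator. Lesion several sites in each at your usual settings and apply your whole-field analysis. Compare the raw rise above baseline with that in GCaMP retinas.

If the control rise is negligible, keep your plan, rechecking whenever the optics, age or preparation change. If it is appreciable, add indicator-free retinas to every condition, including PPADS. Replace field averages with outlines of cells verified by GFP immunostaining. Those outlines may still collect intrinsic light, so assign to calcium only what clearly exceeds the matching control.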